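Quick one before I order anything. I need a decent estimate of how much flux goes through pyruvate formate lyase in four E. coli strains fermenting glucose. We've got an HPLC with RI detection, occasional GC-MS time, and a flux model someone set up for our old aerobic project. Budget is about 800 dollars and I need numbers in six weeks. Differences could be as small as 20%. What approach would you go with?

I'd use the HPLC and calculate the flux from a fermentation balance. In anaerobic E. coli, nearly all acetyl-CoA comes from pyruvate formate lyase (PFL) and ends up as acetate or ethanol, so PFL flux is approximately the sum of their production rates, plus a small biomass requirement. Formate gives only a lower bound, because formate hydrogenlyase converts some to hydrogen and CO2.

- Grow five or six independent cultures per strain at 37 °C in sealed, nitrogen-flushed bottles of well-buffered minimal medium with 20 mM glucose. Use anaerobic precultures and include every strain in each run.
- Take five or six samples through exponential growth, recording OD and filtering immediately. Keep vials cold and capped, since ethanol evaporation is an easy way to bias the result.
- Measure glucose, acetate, ethanol, formate, lactate and succinate. The usual setup is an Aminex HPX-87H type column with 5 mM sulfuric acid at 0.6 mL/min and 50 to 60 °C. Run a medium blank, as phosphate can interfere near glucose.
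- Plot acetate plus ethanol against biomass and multiply the slope by growth rate to get mmol/gDW/h. Check the dry weight per OD for each strain, and report flux per glucose consumed too.
- Aim for 90 to 110% carbon recovery, including biomass and estimated CO2.

With replicate variation of 5 to 8%, that should resolve a 20% difference. Pilot one strain in week one to check your scatter. Spend the money on standards, bottles, filters and a guard cartridge. If you lack a suitable column, borrow one, as a new one would exceed your budget.

The main exception is a strain with PFL deleted or pyruvate dehydrogenase engineered to work anaerobically, where acetate plus ethanol may come from another route. There, measure formate plus hydrogen, using a GC with a thermal conductivity detector. I'd skip 13C labelling, since both enzymes give the same acetyl labelling, and the aerobic model isn't needed for this calculation.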